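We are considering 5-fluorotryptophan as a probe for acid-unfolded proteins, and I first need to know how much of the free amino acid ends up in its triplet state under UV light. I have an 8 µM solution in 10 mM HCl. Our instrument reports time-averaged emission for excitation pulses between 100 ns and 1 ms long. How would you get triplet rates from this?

Start by testing the solvent. Ordinary tryptophan in unbuffered acid grows brighter about 0.5–10 µs into a pulse, apparently because excitation makes its carboxyl group more acidic and the brighter zwitterion accumulates. This conceals the dimming from the triplet, so a standard fit finds too little. Your analogue may do the same, although that needs checking directly.

Prepare matched samples with 0, 1, 10, 20 and 40 mM HEPES, each titrated to pH 2 with HCl. HEPES is far from its usual range there, but its job is to hasten proton exchange. For tryptophan, 40 mM makes the distortion negligible.

Measure the set at your strongest illumination and overlay the normalised curves. Choose a concentration where the shape has stopped changing, since even a falling curve can contain some brightening.

In that medium, collect several irradiances at about 1% duty cycle, include a deoxygenated sample, and fit globally, allowing for slower dark states. Measure the analogue's own fluorescence lifetime at pH 2, because the fitted intersystem crossing rate scales inversely with it.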